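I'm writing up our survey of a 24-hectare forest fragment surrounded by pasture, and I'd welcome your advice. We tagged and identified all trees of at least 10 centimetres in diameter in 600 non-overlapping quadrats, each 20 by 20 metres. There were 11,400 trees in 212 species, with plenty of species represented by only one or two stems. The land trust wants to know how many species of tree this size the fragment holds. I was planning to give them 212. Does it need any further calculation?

Give them 212, as you planned.

Further calculation is needed when plots cover a small part of a region and a logseries is used to extrapolate the total. Fisher's variance, which levels off at α ln 2 for diversity parameter α, then ignores how little was sampled. At 1% coverage, the real standard error is about three to five times larger and has to be recomputed from the counts and areas.

Your 600 quadrats of 400 square metres add up to 24 hectares, which is the entire fragment. There is no unsampled ground to hold unseen species, so your count has no sampling error. The species with one or two stems are simply rare there.

Do the ordinary census checks. Confirm that every quadrat has a completed sheet, remove duplicate tags, merge synonyms, and recheck doubtful identifications against vouchers, especially for the rarest species. Then report the count with the survey dates, the diameter threshold and the number of unresolved identifications. You need neither a fitted curve nor a confidence interval.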